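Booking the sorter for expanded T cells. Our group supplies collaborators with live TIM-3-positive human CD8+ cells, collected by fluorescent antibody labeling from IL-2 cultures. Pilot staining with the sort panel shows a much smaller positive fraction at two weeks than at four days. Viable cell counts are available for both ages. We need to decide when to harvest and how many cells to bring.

1. Take the pilot percentages at face value. Internal TIM-3 in older effectors confounds comparisons of overall expression, but this sort captures cells by their exposed protein, which is exactly what the pilot detected.
2. Set the positive gate with a fluorescence-minus-one control at each age, because background changes during culture.
3. Multiply the viable count by the positive fraction and expected recovery, since yield depends on all three. Choose a harvest that covers the order.
4. Label and sort the cells unfixed, as usual, because the recipients need them alive.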